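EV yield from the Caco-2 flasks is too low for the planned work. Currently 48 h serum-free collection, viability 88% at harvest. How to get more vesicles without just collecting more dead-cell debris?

My first change would be two successive 24 h collections from the same flasks, with more cells per mL of medium. At 88% viability, dying cells may already contribute appreciably, so I wouldn't extend the 48 h.

Start at about 80 to 90% confluence, rinse gently twice and add about 15 mL per T175. Use Opti-MEM or DMEM with insulin-transferrin-selenium, aiming for 95% viability. If the cells still struggle, try 2% EV-depleted FBS with a medium-only blank. Keep the culture age consistent, since Caco-2 cells differentiate after confluence.

Check recovery too, because isolation often loses more than culture changes gain. Clear each harvest promptly at 300 g for 10 minutes and 2,000 g for 20 minutes. If you're ultracentrifuging, compare it with 100 kDa concentration followed by size exclusion.

Try the new conditions beside your current ones in a few flasks, comparing particles per cell and CD9 or CD81 against calnexin. More particles with rising calnexin suggests debris. Include floating cells in viability counts, or you'll underestimate death.

If you need around tenfold more, move to multilayer flasks, or a hollow-fibre bioreactor for ongoing production. Meanwhile, bank cleared medium at −80 °C and pool it. I'd avoid ionophores or hypoxia, as they can change the vesicles you're studying.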